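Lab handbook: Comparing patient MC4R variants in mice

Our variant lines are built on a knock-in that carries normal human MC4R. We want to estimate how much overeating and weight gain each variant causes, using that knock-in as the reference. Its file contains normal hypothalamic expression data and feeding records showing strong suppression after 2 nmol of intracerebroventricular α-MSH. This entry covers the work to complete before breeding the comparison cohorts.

1. Retest the reference line at lower doses. Nanomole amounts can drive a weakened receptor to a full response, and an impaired reference would distort every variant comparison.

2. Find the smallest reliably effective α-MSH dose in wild-type littermates, using three- to fivefold steps. Lost sensitivity shows best near this dose.

3. Give both genotypes vehicle, that dose, and fivefold more as a positive control. Start with 40 and 200 pmol in 2 µL, since even 200 pmol can conceal a deficit. Support for these amounts is thin, so follow your pilot.

4. Inject two hours before darkness and record five-hour intake. Divide by individual baselines to allow for differences in appetite.

5. Test the genotype-by-dose interaction, because separate significance tests do not compare genotypes. A deficit restricted to the low dose indicates reduced sensitivity. If both doses act maximally in both genotypes, go lower.

6. Track body weight and keep wild-type littermates in the variant cohorts. If the reference is impaired, report each variant's effect relative to it, and report the reference's own deficit separately.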